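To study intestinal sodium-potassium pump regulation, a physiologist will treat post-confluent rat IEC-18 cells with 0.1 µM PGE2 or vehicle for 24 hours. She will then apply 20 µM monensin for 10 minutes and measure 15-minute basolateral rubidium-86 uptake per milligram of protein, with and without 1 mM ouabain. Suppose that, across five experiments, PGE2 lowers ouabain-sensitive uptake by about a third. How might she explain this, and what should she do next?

Rubidium substitutes for potassium, so ouabain-sensitive uptake measures transport by the Na,K-ATPase. Monensin loads the cells with sodium and drives the pump towards its maximum rate, making reduced sodium entry an unlikely explanation for the fall.

Could a day in PGE2 simply have damaged the cells? A concentration of 0.1 µM is in the ordinary range for receptor signalling, far below what would be expected to injure intestinal epithelium. Uptake is also expressed per milligram of protein, so any detached cells would drop out of both numerator and denominator. Toxicity is not a credible explanation for losing a third of the activity.

The result indicates that PGE2 reduces pump capacity, probably through EP receptor signalling that leaves fewer pumps in the basolateral membrane or slows each pump's turnover. She should next measure α1 and β1 subunit mRNA and protein, and use basolateral surface biotinylation to distinguish reduced expression from internalisation or slower turnover. Selective EP antagonists, starting with EP2 and EP4, and a protein kinase A inhibitor would then test the pathway.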